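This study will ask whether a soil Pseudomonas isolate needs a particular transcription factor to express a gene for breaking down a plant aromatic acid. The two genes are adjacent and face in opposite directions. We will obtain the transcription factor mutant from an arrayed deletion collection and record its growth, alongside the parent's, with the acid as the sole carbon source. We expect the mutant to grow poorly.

Strain eligibility will be settled before growth is analyzed. We will sequence both cassette junctions and search both strands of the missing interval for neighboring coding sequence, promoters, and ribosome or regulator binding sites. In E. coli, the Keio yqhC deletion extends into neighboring yqhD, which is reason to check our collection. Losing its promoter and start would very likely disable our catabolic gene, giving reproducibly poor growth with or without regulation.

A mutant that spares its neighbors will enter the main comparison. One that reaches the target or its control region will be reported as a combined disruption and replaced with a junction-sequenced deletion inside the transcription factor's coding sequence, leaving the intergenic DNA whole.

We will compare growth rates for the parent, the collection mutant, any replacement, a target knockout, knockouts of co-regulated genes, and an unrelated mutant carrying the same cassette. A plasmid encoding only the transcription factor should rescue a clean deletion and will serve as confirmation. Only strains retaining the complete target and its control region will support our conclusion about regulation.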